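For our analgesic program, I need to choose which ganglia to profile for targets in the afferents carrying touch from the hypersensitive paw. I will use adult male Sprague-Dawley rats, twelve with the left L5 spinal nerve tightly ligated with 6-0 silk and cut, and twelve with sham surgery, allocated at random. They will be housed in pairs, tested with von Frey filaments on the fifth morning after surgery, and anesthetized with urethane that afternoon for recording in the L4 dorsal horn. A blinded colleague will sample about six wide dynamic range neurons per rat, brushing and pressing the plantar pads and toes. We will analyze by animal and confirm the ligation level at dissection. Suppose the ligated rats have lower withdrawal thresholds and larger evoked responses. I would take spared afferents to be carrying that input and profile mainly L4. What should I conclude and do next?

My inference depends on the cut L5 axons having no connection to the skin I stimulate. Ligation and transection do not guarantee that forever, since axons can grow around a ligature and enter the distal stump. Several weeks after surgery, I would have to consider L5 fibers reaching the paw again. But I am recording on day five, and even at three or four millimeters a day with no initial delay, they would cover about two centimeters, far short of an adult rat's plantar skin. The disconnected distal segments cannot deliver anything to the cord, so I am confident that touch arrives through uncut afferents.

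Those afferents need not all belong to L4. Saphenous fibers from L3 serve the medial edge of the foot, and L6 can contribute a little to the sciatic nerve. With L5 gone, however, L4 should dominate the pads and toes, which is all that profiling mainly L4 requires. Cutting the wrong nerve would undo this reasoning, but my dissection already covers that. Blinded sampling and analysis by animal likewise leave little room for a few selected neurons to create the effect.

The remaining risk is confusing the route of the input with the cause of its amplification. Ectopic firing from injured L5 neurons could sensitize the dorsal horn, so that normal L4 traffic produces larger responses. My recordings cannot distinguish that from sensitization of the L4 afferents themselves. Either way, the fibers carrying touch are the same, and they are the ones I set out to profile.

If thresholds fall and evoked responses grow, I will conclude that spared afferents, predominantly in L4, carry touch from the hypersensitive paw at day five. I will run the experiment as designed and go on to profile the left L4 ganglia from ligated and sham rats at that same time point.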